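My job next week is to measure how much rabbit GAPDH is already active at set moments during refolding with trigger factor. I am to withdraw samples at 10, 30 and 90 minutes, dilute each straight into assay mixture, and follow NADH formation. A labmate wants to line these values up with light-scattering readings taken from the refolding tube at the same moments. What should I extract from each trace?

The words that matter are "already active". I am being asked for a snapshot of the tube, and that determines which part of the trace I want.

This pair of proteins would normally make me wary of initial rates. Trigger factor keeps largely folded GAPDH monomers from assembling, so activity climbs after a lag, and the wait increases with the amount of chaperone. If I needed total recoverable enzyme, I would let the trace straighten and use its steepest part.

But tetramers that form in my cuvette were not active when I took the sample. Counting them would inflate the answer and spoil the comparison with the scattering readings. The activity that an initial rate leaves out is exactly what I ought to leave out.

So I will have the cuvettes ready, mix quickly and start recording at once. I will divide the earliest reliable slope by that of a matching amount of native GAPDH and report it as the fraction active at sampling.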